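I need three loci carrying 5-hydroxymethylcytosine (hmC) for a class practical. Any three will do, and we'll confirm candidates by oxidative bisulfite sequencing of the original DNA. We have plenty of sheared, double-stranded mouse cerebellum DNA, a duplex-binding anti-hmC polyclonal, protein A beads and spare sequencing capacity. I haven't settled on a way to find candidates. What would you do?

The obvious route is a pull-down, which leaves one reagent to decide what counts as the target. Such reagents may overlook whole subclasses, much as antithrombin detects only some of the sugar motifs carrying a given sulfate group. Indeed, an anti-hmC polyclonal can bind duplexes where hmC faces methylcytosine or another hmC, while largely ignoring those where it faces unmodified cytosine. Yours may well leave real sites behind.

That would mislead someone measuring totals or calling a locus negative. You need only three true positives, and an overlooked site elsewhere can't make a confirmed one false. Cerebellum offers plenty to choose from.

So do an ordinary immunoprecipitation on the DNA as it is, overnight at 4°C. Sequence it alongside input and IgG, and take a few strong peaks forward to your planned confirmation.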